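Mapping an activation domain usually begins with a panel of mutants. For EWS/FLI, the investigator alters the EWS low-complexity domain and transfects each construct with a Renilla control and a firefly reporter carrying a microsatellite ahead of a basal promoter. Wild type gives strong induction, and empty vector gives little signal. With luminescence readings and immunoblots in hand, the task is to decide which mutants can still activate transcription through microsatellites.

The repeat in this reporter has been removed from its native surroundings. Wild type tolerates that, so the controls look sound. A mutant, however, can be nearly silent here, match wild type on the native promoter, and activate only some endogenous targets. Neighboring factors may compensate for the weakened domain, though this is unproven. Never call a mutant inactive from the isolated repeat alone.

1. Clone about 1.6 kb of the NR0B1 promoter, including its microsatellite and transcription start site, into a promoterless firefly vector.
2. Place the same repeat allele alone before a basal promoter, and make repeat-free versions of both reporters.
3. Test every mutant on both designs from the outset, with wild type, empty vector and an EWS-domain deletion, at comparable protein levels. Retesting only isolated-repeat hits loses the very mutants at issue.
4. Calculate fold induction F as firefly/Renilla divided by that ratio with empty expression vector. Relative activity is (F_mutant − 1)/(F_wild-type − 1). Keep the reporters separate, and set each inactive range from replicate variation in the deletion control.
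5. Call mutants active if they work on both, context-dependent if they work on one, and inactive in these assays if they fail on both. Credit the microsatellite only if removing it reduces induction.
6. Deplete endogenous EWS/FLI in Ewing sarcoma cells and rescue with representatives of every class, including negatives. Measure many targets, preferably by RNA sequencing. Compare the fraction rescued and the size and direction of changes with wild-type rescue, which is itself incomplete. Test transformation separately.

The last step matters because the native reporter can overstate function. Evidence for the discrepancy is narrow, and its frequency and relevance to other factors are unknown. If the only question is whether a repeat suffices, the isolated reporter remains appropriate.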